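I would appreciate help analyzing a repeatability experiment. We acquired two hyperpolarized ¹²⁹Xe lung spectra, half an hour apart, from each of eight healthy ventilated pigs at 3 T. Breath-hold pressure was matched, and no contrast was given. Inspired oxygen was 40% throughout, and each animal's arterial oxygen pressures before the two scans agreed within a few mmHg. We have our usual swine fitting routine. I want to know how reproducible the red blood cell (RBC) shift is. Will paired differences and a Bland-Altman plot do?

They will. Oxygen complicates this kind of comparison when arterial oxygen pressure differs between scans. In pigs, raising it lowers the RBC shift, apparently even with hemoglobin saturated, so matching oximeter readings alone would not establish matching conditions. You held the oxygen setting fixed, and your blood gases agree. At a tentative sensitivity of 0.01 ppm per mmHg, a few mmHg amounts to only hundredths of a ppm. You can treat the scans as replicates without any oxygen adjustment.

1. Process all the spectra with your swine routine, using identical settings. Inspect the residuals and apply the same signal quality threshold to both scans.

2. Record each RBC shift relative to the gas peak. For every pig, calculate the mean of its two shifts and the difference, taking the second minus the first.

3. Plot the differences against the means. Look for outliers and for scatter that changes with the mean. Exclude a spectrum only for an identifiable technical fault, such as a leaking breath-hold.

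4. Calculate the mean difference, d, and the standard deviation of the differences, s. With eight pairs, the 95% confidence interval for the bias is d ± 2.365 × s/√8. This shows whether the second scan tends to read differently from the first.

5. Draw the limits of agreement at d ± 1.96 × s. If the bias is negligible, report s/√2 as the within-animal standard deviation and 1.96 × s as the repeatability coefficient. About 95% of repeat differences should be smaller in magnitude than that coefficient.

6. Give confidence intervals for the limits, since eight pairs will estimate them only loosely. State the field strength, ventilator settings and scan interval, and describe the result as repeatability within one session.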